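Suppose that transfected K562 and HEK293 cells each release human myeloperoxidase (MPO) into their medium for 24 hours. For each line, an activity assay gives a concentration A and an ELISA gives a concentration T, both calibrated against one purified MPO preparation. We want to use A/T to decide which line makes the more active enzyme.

MPO irreversibly inactivated by hydrogen peroxide in the medium still counts as antigen. If s is relative specific activity at secretion and f is the fraction surviving, A = sfT, so A/T = sf. Because f differs between lines, this ratio cannot reliably rank s.

We must therefore bring f near one by including catalase throughout conditioning and collection. Titrate the culture dose from about 0.5 µM until both ratios plateau at a shared concentration. Catalase would also consume the assay's peroxide, so immunocapture MPO and wash before measuring A. With T measured separately, A/T now approximates s.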